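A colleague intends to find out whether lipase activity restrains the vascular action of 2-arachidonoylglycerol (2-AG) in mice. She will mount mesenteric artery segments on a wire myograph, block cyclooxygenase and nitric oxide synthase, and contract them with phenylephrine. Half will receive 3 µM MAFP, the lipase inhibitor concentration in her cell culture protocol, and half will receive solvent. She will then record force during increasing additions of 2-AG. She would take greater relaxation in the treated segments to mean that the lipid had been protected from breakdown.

The comparison is sensible, but the inhibitor concentration should change and one control is missing. In rat mesenteric arteries contracted with phenylephrine, MAFP above 30 nM may cause relaxation by itself. Her plan uses a hundred times that amount. If tone slid downward during the curve, she would credit the fall to 2-AG, and if it fell beforehand, she might have too little contraction left to work with. Segments given solvent and 2-AG cannot separate these possibilities from true enhancement.

In female rat arteries under the blockade she proposes, 30 nM already enhances relaxation to 2-AG, so it is the sensible starting point for mice. The size and threshold of the direct relaxation are not established even in rats, and she should test her own preparation. I recommend these steps.

1. Mount neighbouring segments from one mouse, apply the two blockers and obtain a steady phenylephrine contraction.
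2. Give one segment 30 nM MAFP and the other an equal amount of its solvent. Add no 2-AG.
3. Record force through 40 minutes of incubation and for as long again as a complete curve would take. Express it as a percentage of each segment's starting contraction, and repeat in a few pairs.
4. If tone falls further with MAFP, lower the concentration and retest. If it holds as well as with solvent, the confound is absent at that concentration and she can adopt it.
5. Incubate fresh segments with the accepted concentration or solvent for 40 minutes. On a stable contraction, add 2-AG cumulatively from 1 nM to 10 µM.
6. Run anandamide in parallel as a specificity control, since low MAFP does not enhance its effect in the rat vessels.
7. Compare areas under the curves within each mouse. If the area grows for 2-AG but not for anandamide, she should conclude that breakdown limits the 2-AG response.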